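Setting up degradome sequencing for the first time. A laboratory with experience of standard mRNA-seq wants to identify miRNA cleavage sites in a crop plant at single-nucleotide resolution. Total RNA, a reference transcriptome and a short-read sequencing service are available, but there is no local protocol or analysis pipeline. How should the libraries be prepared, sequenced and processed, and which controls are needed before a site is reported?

Use a PARE-style protocol, which captures the 5′ monophosphate left by cleavage, and analyse it with CleaveLand4. Prepare three biological replicates, with small RNA sequencing from the same samples to confirm which miRNAs are present.

- Start with intact, DNase-treated RNA, ideally 20 to 75 µg, and select poly(A) RNA. Ligate a 5′ RNA adapter with T4 RNA ligase 1. Do not fragment, decap or kinase treat beforehand, as this undermines the selection for natural monophosphate ends.

- Reverse transcribe with tailed oligo(dT), amplify for about seven cycles and digest with MmeI, whose site in the adapter yields 20 to 21 base tags. Ligate the duplex adapter, index with minimal PCR and purify by PAGE.

- Order 20 to 30 million single-end 50-base reads per library. Give the provider the adapter design, since it may need a custom primer or extra PhiX.

- Trim adapters with cutadapt, preserving the first RNA base, and remove structural RNA reads. Do not deduplicate without UMIs. Give CleaveLand4 the reads, mature miRNAs and transcriptome, including UTRs.

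For a polyploid crop, replace MmeI digestion with random-primed reverse transcription after ligation, because longer inserts distinguish gene copies better. PAREsnip2 is a faster analysis option for large datasets.

Report a site when its peak lies opposite miRNA positions 10 and 11, the miRNA is expressed, and the same nucleotide appears in at least two replicates. Reasonable starting filters are category 0 or 1 (the transcript's highest peak), at least five reads and P below 0.05. Inspect each target plot, treat category 2 sites as candidates, and run shuffled miRNAs to estimate chance matches.

Pilot one library alongside a no-ligase control, which should give essentially no product. Conserved pairs such as miR156 with SPL and miR160 with ARF should give sharp peaks. If they don't, check RNA integrity and trimming before scaling up. Confirm important new sites by gene-specific 5′ RLM-RACE on independent RNA, and ideally by a transient assay with a mutated target site.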